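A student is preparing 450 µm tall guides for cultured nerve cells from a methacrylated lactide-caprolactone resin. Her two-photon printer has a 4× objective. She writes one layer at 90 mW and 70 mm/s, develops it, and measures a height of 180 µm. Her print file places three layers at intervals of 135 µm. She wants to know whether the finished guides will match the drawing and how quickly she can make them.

**1. Does 2 × 135 + 180 = 450 µm predict the finished height?**

It does so only if the stack withstands development. One layer can suggest an interval roughly five times too wide, leaving guides shortened, twisted or lost. Weakly crosslinked voxel edges are a plausible but unconfirmed cause, and the factor needs checking for each setup.

**2. How should she choose the interval?**

She should print 450 µm blocks at intervals of 10, 20 and so on up to 100 µm, using several powers and speeds that single layers survive. Line spacing, substrate treatment and development must match production. From side views, she records shape and plots measured height over design height. She selects the widest interval that reliably gives intact blocks near a ratio of one. Intact, oversized blocks suggest overcuring.

**3. Could she save time with fewer, more heavily exposed layers?**

She should not expect extra power or slower writing to repair an excessive interval. She should fix the interval first, raise the speed while blocks stay intact, and compare a real guide before and after development.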